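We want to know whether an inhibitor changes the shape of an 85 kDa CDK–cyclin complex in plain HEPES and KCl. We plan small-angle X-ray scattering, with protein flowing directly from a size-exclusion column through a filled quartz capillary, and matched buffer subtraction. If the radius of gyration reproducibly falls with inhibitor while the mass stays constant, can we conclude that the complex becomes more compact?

Aggregates are the first thing people ask about, but your in-line column separates them. Your analysis also assumes randomly oriented molecules, and that assumption can fail badly for these complexes in cryo-EM. There they probably adhere by one face to the air–water interface of a very thin film, giving smeared maps that a lysine-rich peptide additive can help prevent.

Such alignment needs a surface within reach of most of the measured molecules. Your beam crosses bulk liquid in a filled capillary, with no air boundary, and the particles tumble freely. Keep your plain buffer and do the ordinary Guinier and distance-distribution analyses. A reproducible decrease at constant mass supports a more compact average shape.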